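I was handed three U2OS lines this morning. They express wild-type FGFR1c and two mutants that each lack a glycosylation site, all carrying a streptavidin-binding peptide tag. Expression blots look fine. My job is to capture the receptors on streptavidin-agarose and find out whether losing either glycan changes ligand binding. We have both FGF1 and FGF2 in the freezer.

My instinct is FGF1, since it is less basic and binds every isoform. But it can cling to this resin, and that extra ligand would drag both mutant ratios toward one. I'll use FGF2. The evidence is slim, so my first check is that wild-type beads retain much more than empty beads.

I'll prepare cleared lysate from about two million cells per line in buffer with 0.1% Nonidet P-40, capture for an hour at 4°C, and rinse with lysis buffer and PBS. Every tube, including an equal volume of empty resin, then gets 5 µg FGF2 for an hour at 4°C. I'll wash with buffer containing 0.3% Nonidet P-40, follow with PBS, elute in Laemmli buffer and blot both proteins.

My readout will be FGF2 above the empty-bead level, divided by captured FGFR1. Matching values will call for lower doses to exclude saturation. I also want surface staining, because a poorly glycosylated receptor could bind well in lysate without ever reaching the plasma membrane.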